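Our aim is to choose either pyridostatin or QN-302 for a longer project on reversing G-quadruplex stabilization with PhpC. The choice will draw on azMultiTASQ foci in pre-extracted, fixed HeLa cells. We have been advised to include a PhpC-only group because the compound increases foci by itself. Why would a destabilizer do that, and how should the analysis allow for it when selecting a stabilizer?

**Rationale.** PhpC at 20 µM for about 5 h increases cytoplasmic foci some four- to fivefold in this assay, with a smaller and less certain nuclear increase. The cause is unsettled. It may promote stress responses and translation-related processes that involve G-quadruplexes, or it may collect RNA into granules that withstand extraction and drive counts toward a ceiling. A PhpC-only group exposes the shift under either explanation. Without it, ranking each combination against its stabilizer alone would mix reversal with PhpC's own signal.

**Groups.** Each stabilizer will have untreated (U), stabilizer-only (S), PhpC-only (P) and combination (C) samples. Live cells will receive 20 µM PhpC for 1 h, followed by the addition of 2 µM pyridostatin or 20 nM QN-302 for 4 h, as their group requires.

**Measurement.** Extraction, fixation, staining and thresholds will be the same throughout. We will keep nuclear and cytoplasmic counts separate.

**Calculation.** Within each compartment, we will compare the fold rises S/U and C/P, and the absolute rises S − U and C − P. We expect C/P to be below S/U. This alone will not count as destabilization, because a large P reduces the ratio automatically, and a ceiling would restrict the absolute rise too.

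**Second readout.** We will repeat every group with γH2AX immunostaining, using pyridostatin at 10 µM. This measures DNA damage rather than folding. PhpC alone leaves γH2AX foci unchanged in HeLa cells and approximately halves the fold rise that stabilizers induce, so C can be compared directly with S here.

**Selection.** We will report the baseline-matched G-quadruplex responses beside the damage data for both compounds, and describe the outcome as protection from stabilizer-induced damage. The project will proceed with the stabilizer whose γH2AX response PhpC reduces most consistently across replicates.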